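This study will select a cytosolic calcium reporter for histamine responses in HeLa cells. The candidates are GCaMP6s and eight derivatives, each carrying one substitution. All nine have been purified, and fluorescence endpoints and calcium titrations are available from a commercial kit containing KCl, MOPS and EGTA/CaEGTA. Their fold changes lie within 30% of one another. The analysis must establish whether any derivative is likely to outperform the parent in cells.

Rationale. No candidate will be excluded on the kit data, because those buffers lack the magnesium found in cytosol. Millimolar Mg²⁺ can elevate calcium-free fluorescence severalfold with no change at saturation. Since one substitution can strongly alter this elevation, normalizing to the parent will not remove the error, and similar kit values may mask large cellular differences.

Measurements. Each protein will be read at matched concentration and pH 7.2 under calcium-free and saturating conditions, both with and without 1 mM free Mg²⁺. Free ion concentrations will be calculated with chelation included.

Primary outcome. Candidates will be ranked by R = Fsaturated/Fcalcium-free in magnesium. We will also report M, the ratio of calcium-free fluorescence with magnesium to that without. Agreement between R in magnesium and the magnesium-free R divided by M will indicate that only the baseline changed.

Sensitivity analysis. Endpoints will be repeated at 0.5 and 2 mM free Mg²⁺. Candidates that exchange places will be treated as unresolved.

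Prediction. Kd, the Hill coefficient n and decay rates will be determined in magnesium. For resting calcium c of 50–100 nM, we will compute θ = cⁿ/(Kdⁿ + cⁿ) and maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Predictions will be expressed relative to the parent, since absolute values transfer less reliably.

Brightness. Saturated fluorescence will be reported separately, so that a dark baseline is not mistaken for a strong signal.

Validation. Leading candidates and the parent will be imaged in parallel in HeLa cells with histamine and ionomycin. Traces with plateaus or non-exponential decays will be flagged for possible saturation before amplitudes or kinetics are compared.

Limitations. Evidence linking magnesium sensitivity to cellular performance is narrow and indirect. The HeLa comparison will therefore decide the selection, and other cell types will require their own validation.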